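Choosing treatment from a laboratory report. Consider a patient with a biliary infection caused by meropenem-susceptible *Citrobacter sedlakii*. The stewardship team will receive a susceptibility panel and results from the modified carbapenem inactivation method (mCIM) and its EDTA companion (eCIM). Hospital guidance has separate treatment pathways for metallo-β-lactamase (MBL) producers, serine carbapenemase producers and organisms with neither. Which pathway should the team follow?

The usual approach sends every isolate positive in both tests down the MBL pathway, but this organism can give that pattern without any known carbapenemase. It happens in meropenem-susceptible *C. sedlakii* with extra gene copies for the serine β-lactamase SED-1. The test uses so many cells that weak serine activity empties the disk. SED-1 is probably responsible, although this is unconfirmed, and the reason EDTA enlarges the zone is unsettled. A mistaken MBL report may steer the team away from useful drugs.

If both tests are positive and no MBL gene has been identified, proceed as follows.

First, tell the prescriber that the class is unconfirmed, and maintain precautions. Treatment should go ahead with specialist advice during the workup.

Second, obtain carbapenemase PCR and MICs for carbapenems and ceftazidime-avibactam. These can expose a discrepancy but cannot dismiss an MBL. True producers can test susceptible to these drugs, and Xpert Carba-R can miss IMP-27 despite listing IMP as a target.

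Third, and most importantly, test the enzyme class at the same time. Suspend a 1 µL loopful in each of two tubes of 2 mL broth. Add an imipenem disk to one and an imipenem-relebactam disk to the other. Incubate for four hours at 35°C, then plate the disks on indicator *E. coli* as usual. No cutoff is established, so include KPC, NDM and carbapenemase-negative controls. Even recovery from no zone to about 15 mm supports a serine enzyme, without excluding a true carbapenemase such as KPC.

Fourth, sequence if recovery is absent or unclear, or the isolate is otherwise unresolved. Search for carbapenemases of both classes. How well the follow-up tests perform on low-MIC MBL producers is not established.

Use the MBL pathway for a sequence-confirmed MBL, whatever the MICs, and the serine pathway if only a serine carbapenemase is confirmed. Choose the third pathway once inhibitor tests or sequencing argue against an MBL and serine carbapenemases are excluded.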